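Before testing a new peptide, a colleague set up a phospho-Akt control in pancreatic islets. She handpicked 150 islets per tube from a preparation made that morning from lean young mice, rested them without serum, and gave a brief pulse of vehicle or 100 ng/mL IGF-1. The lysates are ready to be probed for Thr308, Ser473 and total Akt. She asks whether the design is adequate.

Her design is appropriate. Ligand alone often disappoints in shipped, cultured human islets, where sustained mTOR/S6K1 feedback can uncouple the receptor from Akt. Adding MSDC-0160 with IGF-1 for 90 minutes may help there, although reports conflict and it needs checking locally. These islets came from healthy mice on the day of the experiment, so they lack that history and give no reason to add a sensitizer.

She should run the blot as planned, divide each phospho-signal by total Akt, and compare IGF-1 with vehicle. A rise that repeats across preparations validates her control.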